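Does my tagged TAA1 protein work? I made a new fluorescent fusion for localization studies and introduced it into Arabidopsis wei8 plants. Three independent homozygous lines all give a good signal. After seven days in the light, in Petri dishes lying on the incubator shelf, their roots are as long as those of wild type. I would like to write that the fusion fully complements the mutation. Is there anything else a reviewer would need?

A reviewer would need to see that wei8 without your construct fails the same test. On horizontal plates in the light, its roots are roughly normal in length anyway, so an inactive fusion could give your result.

Repeat the test where the mutant has something obvious to rescue. Put wild type, untransformed wei8 and your three lines together on replicate plates. After stratification and two hours of light to start germination, stand the plates on edge at about 22°C. Give them three days in the dark and then four under constant light, keeping them upright throughout. Orientation matters greatly, because the same schedule on flat plates gives a much milder defect.

Photograph the roots in place, and divide each root's vertical drop by its length. Then examine the tips by confocal microscopy with propidium iodide. Untransformed wei8 should wander and show meristem degeneration, while a working fusion should restore downward growth and organized tips.

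This enhancement has had little independent testing, so check your two controls first. If they look alike, vary orientation and lighting until they separate before claiming complementation.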